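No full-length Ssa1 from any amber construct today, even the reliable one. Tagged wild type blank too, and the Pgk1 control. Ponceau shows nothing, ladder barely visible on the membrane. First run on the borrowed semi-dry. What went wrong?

The transfer almost certainly failed. A blank Ponceau and faint ladder put the problem before the antibodies, so this says nothing about your constructs.

Coomassie-stain the gel if you kept it. If the protein is still there, suspect poor contact, dry paper or wrong settings. If it is empty, suspect a reversed stack or, less likely, overtransfer, and look for ladder on the filter papers. PVDF also needs prewetting in methanol.

On most semi-dry units, the order from the bottom anode is soaked paper, membrane, gel, soaked paper, but check this model. Roll out bubbles and try 15 V for 30 to 45 minutes in Towbin buffer, unless it requires its own.

Test with ladder and wild-type lysate, checking Ponceau before blocking. If that fails, rerun your samples using your usual transfer setup.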